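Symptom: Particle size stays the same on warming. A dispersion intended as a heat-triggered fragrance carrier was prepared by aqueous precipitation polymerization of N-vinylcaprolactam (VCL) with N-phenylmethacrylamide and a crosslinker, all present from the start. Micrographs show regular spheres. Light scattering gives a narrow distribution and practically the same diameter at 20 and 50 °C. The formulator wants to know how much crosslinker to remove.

Blaming a stiff network assumes that a poly(VCL) network exists. A fast comonomer with hydrophobic groups beside the backbone can form regular spheres that leave VCL out. Short-spacer pyrazole methacrylamides can give almost pure, unresponsive comonomer particles from a 15 mol% feed. For this phenyl monomer, exclusion is only a possibility, and that threshold may not transfer.

To test it, dialyze and dry the particles, then weigh out m grams. Take a proton spectrum in deuterated chloroform with an internal standard whose signal avoids the polymer peaks. Divide each integral by its proton count. Multiply the resulting phenyl-to-standard ratio by the moles of standard to obtain comonomer moles, n. With comonomer molar mass M, and ignoring crosslinker, VCL moles are v = (m − nM)/139.2. If n/(n + v) approaches one and poly(VCL) peaks are absent, missing VCL explains the symptom.

Then try less comonomer, or introduce it about three minutes after initiation, and remeasure, because delay only reduces enrichment. Also consider a long-spacer methacrylate, which avoids the problem among pyrazole monomers.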